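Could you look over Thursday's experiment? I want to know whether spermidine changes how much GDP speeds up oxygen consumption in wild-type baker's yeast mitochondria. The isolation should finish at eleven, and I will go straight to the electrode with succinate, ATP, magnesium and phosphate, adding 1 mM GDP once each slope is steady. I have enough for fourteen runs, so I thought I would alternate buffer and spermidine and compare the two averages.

Keep your first run untreated and report it separately. GDP can raise respiration about 2.3-fold initially, but only about 1.25-fold for hours afterward. Even with alternation, buffer would get that one large response, making spermidine look inhibitory.

After 15–30 minutes, repeat buffer runs until two consecutive increments (GDP rate minus baseline) agree within your normal repeatability. Then compare buffer and spermidine in balanced order, averaging only those runs, and finish with buffer to confirm stability. This pattern rests on one laboratory's strain, so check the plateau rather than just waiting.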